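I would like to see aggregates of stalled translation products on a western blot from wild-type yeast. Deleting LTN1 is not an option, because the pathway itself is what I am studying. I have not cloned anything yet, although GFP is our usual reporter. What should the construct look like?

You need a lysine-free carrier that remains abundant. Losing lysines permits CAT tailing, the addition of alanine and threonine by Rqc2, but does not ensure visible aggregates. GFP without lysines accumulates poorly, and stalling it at rare arginine codons leaves aggregates undetectable in ordinary extracts.

Use HA-tagged Protein A ZZ, with all lysines changed to arginine, followed by a hammerhead ribozyme with no stop codon between them. This combination aggregates conspicuously, though each part's contribution is unknown. Check that the carrier, given a stop codon, is about as abundant as its lysine-containing counterpart.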